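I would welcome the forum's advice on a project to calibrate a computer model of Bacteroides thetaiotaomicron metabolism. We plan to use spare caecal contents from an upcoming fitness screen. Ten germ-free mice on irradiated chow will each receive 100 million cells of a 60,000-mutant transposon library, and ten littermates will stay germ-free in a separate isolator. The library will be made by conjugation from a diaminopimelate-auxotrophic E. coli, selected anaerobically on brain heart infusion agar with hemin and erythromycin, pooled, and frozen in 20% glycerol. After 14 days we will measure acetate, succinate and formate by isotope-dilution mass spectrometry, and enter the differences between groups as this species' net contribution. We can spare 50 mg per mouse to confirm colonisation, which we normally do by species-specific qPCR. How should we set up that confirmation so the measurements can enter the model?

What must the confirmation establish? To enter the differences as this species' contribution, I need to know both that B. thetaiotaomicron colonised and that nothing else did. Species-specific qPCR answers only the first question.

Don't the germ-free littermates cover the second? They account for chow and baseline host metabolism, but they occupy another isolator and never receive the library. They could remain sterile while every recipient acquired a second organism from the inoculum.

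Is that plausible after selection? The E. coli donor should not grow without diaminopimelate, but I can't count on erythromycin as a second barrier, because E. coli is intrinsically fairly resistant, and it tolerates anaerobiosis. Donor cells might persist on crowded plates through cross-feeding, although sustained gut colonisation would be harder. An unrelated erythromycin-resistant contaminant would face no such obstacle. Your stated medium is rich and lacks gentamicin, and pooling so many colonies could hide a rare passenger with 14 days to expand in the mice. That is a risk, not evidence that your library is contaminated.

Would it matter? The fitness screen could look normal, since it reads only transposon junctions. Yet E. coli and other fermenters can produce or consume the acids you are measuring, and the model would assign their activity to Bacteroides.

Could the mutants themselves distort the result? I am less concerned about that, since any one defect is diluted in a large pool, and the screen will reveal a takeover by a few clones.

How would I use the 50 mg, then? I would make one bead-beaten DNA extract per mouse and use it for both your qPCR, as copies per gram, and broad-range 16S sequencing, including the germ-free mice, the inoculum and extraction blanks. Admit measurements only where recipients show B. thetaiotaomicron with no other organism convincingly above background, and controls show only the background expected from reagents and dead bacteria in chow. As one precaution, plate the library aerobically on rich agar with diaminopimelate before gavage, where Bacteroides will not grow.

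I expect the mice to prove monocolonised, but not confidently enough to calibrate a model on the specific qPCR alone.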